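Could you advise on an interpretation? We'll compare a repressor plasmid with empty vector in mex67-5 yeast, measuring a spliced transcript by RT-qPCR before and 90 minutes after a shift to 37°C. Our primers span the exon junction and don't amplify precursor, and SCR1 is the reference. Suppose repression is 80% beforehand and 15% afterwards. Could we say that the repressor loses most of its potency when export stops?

Precursor contaminating the signal would be most people's concern, but your primers exclude it. Mine is that your reference undergoes a drastic procedure, and a reference already pushed towards the expected outcome shrinks the contrast. In weathering research, freshly crushed rock can release more extractable material than weathered rock, probably from newly broken surfaces, so subtracting it hides new minerals.

In your cells, stopping export can let the nuclear exosome consume mature mRNA with either plasmid. An undiminished repressor could then score just 15%.

Hold off on that claim. Experience varies between labs, so first see whether the empty-vector level itself collapses, and whether removing the exosome nuclease Rrp6 raises it. If so, measure repression in mex67-5 rrp6Δ, keeping single-mutant and wild-type controls. Replace your fixed 90 minutes with a time chosen from a 15–120 minute pilot, when old mRNA has mostly decayed but the control still has plenty of spliced transcript. Compare that figure with the same strain's repression before the shift.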